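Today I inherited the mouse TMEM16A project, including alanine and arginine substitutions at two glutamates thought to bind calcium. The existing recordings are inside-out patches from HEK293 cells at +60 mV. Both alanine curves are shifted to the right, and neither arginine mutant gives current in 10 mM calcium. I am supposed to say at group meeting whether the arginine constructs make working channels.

Above all, I need to end each new calcium series with 10 mM cadmium. Calcium cannot vouch for these channels when I may have wrecked the site that senses it, and strontium depends on the same oxygen ligands.

Cadmium looks unpromising on wildtype, with an EC50 around 1 mM against calcium's 1 µM. But what I need is the ion that loses least to the mutations, and cadmium generally keeps working at millimolar levels. I won't have to engineer a cysteine, either.

I'll make the CdCl₂ up in 140 mM NaCl and 10 mM HEPES at pH 7.2, leaving out EGTA because it would bind the metal. A pilot from 10 µM to 10 mM on wildtype and both arginine mutants will show the useful range. I also want washout traces and untransfected patches to exclude leak and background.

If only cadmium gives current, I can report surface channels that open but have impaired calcium activation. I cannot call that current maximal. If nothing works, I'll report the question as open, especially if rundown was possible.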